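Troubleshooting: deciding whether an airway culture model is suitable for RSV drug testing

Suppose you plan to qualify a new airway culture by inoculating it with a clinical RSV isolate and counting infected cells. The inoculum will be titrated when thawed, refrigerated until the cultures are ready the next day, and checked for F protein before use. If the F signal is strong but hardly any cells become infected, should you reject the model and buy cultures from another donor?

An infected-cell count depends both on susceptible cells and on virions whose F is still in the prefusion conformation needed for fusion. A total F signal requires only that the protein be present. In a cold-sensitive clinical isolate, a day in suspension at 4 °C eliminates essentially all infectivity and over half of the prefusion signal, leaving total F intact. The virions attach and are taken up but do not fuse, so suitable cultures look resistant. A titer taken before storage cannot reveal this.

1. Remove the wait wherever you can by thawing the inoculum when the cultures are ready. This matters more than any check. When a cold-sensitive isolate must wait a day, hold it at 20 °C, where infectivity is largely retained and prefusion signal declines less.

2. Titrate the inoculum on a known permissive cell line at the time of inoculation. A blot is no substitute, since noninfectious virus can keep substantial prefusion signal.

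3. For stored inoculum, spot 2 µL in triplicate onto each of two nitrocellulose membranes, alongside untreated virus. Let them dry, block for 1 hour at room temperature in 4% skim milk, and rinse in 1% milk.

4. Probe one membrane for prefusion F with AM22 (1:500) and the other for total F with palivizumab (1:1000). Apply HRP anti-human IgG (1:5000) and develop by chemiluminescence.

5. Calculate AM22/(AM22 + palivizumab) and normalize it to untreated virus. A reduced ratio and titer with steady total F point to the inoculum as the fault.

6. If an uncharacterized isolate will routinely have to wait, compare aliquots held at both temperatures with untreated virus, because cold sensitivity varies among isolates. Continue refrigerating if readings stay near baseline, switch to 20 °C if it does better, and shorten the hold if both decline.

Before ordering from another donor, inoculate the same batch of cultures with freshly thawed virus. If storage was responsible, expect infection to appear, and take that model forward to drug testing.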